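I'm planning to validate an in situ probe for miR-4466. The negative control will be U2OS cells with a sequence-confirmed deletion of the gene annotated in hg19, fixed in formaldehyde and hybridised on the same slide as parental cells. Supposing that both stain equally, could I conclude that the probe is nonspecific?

Your control is defined as empty because one mapped source has been removed. Where the map has gaps and the sequence is short, other sources can go unrecorded, and a faithful detector will then appear to give false positives.

Older human assemblies lack most ribosomal DNA, and miR-4466, though annotated on chromosome 6, also matches its 5′ external transcribed spacer. Your probe might be binding the correct sequence, in precursor or mature form, and you could discard it for the wrong reason.

Equal staining would therefore be inconclusive, since this deletion isn't known to remove the RNA. Reports conflict, and miR-1275, despite a similar ribosomal match, can lose its RT-qPCR signal on deletion in one cell line. List candidate sources by searching a telomere-to-telomere assembly with the mature sequence. Test cross-reaction on a synthetic RNA pool lacking the target, and measure mature miR-4466 independently in deleted and parental cells before calling the clone negative.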